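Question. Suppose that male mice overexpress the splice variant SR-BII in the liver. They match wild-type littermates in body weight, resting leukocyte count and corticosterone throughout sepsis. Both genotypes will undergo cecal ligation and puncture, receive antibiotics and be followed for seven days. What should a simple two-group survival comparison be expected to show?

Model answer. One organ has been altered to take up more of a circulating material. Other users may then go short, and their failure can be mistaken for a direct effect of the alteration. Liver SR-BI overexpression, for example, nearly empties adrenal lipid stores, probably by diverting HDL cholesterol, and the weakened corticosterone response can pass for an immune defect.

That explanation requires a hormone shortfall, however, and these mice match their controls during sepsis itself. SR-BII overexpressers can even lose over half their adrenal lipid without a clear corticosterone deficit or benefit from steroids.

Run the two groups as planned, without replacement arms. Poorer survival is likely with SR-BII overexpression, and would reflect some mechanism other than corticosterone deficiency.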